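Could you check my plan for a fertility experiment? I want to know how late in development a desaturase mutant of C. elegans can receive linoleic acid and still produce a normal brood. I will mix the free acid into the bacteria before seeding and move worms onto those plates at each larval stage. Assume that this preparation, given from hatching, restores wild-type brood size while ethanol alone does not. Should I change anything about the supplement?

Keep the supplement as it is. The chemical form becomes a concern when a free fatty acid mixed into the food fails to rescue, since its methyl ester sometimes works where the acid does not. On your premise, the acid restores fertility completely against vehicle with this very preparation, so you have no false negative to correct. Use the same dose and plate age for every transfer, and include worms given the lipid or ethanol alone from hatching. Go ahead with the time course using free linoleic acid.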